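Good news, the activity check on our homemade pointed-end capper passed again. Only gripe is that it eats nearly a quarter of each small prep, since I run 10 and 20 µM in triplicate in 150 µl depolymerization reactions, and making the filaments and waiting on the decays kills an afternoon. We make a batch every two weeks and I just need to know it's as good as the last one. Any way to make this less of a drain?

I'd switch to one concentration near the capper's midpoint, in smaller reactions, alongside a saved good batch. If 10 and 20 µM both give nearly full inhibition, they're also insensitive tests, since a prep could lose half its activity and still pass.

Try an elongation readout too, since some cappers block subunit addition at far lower concentrations than they need to slow subunit loss. Yours may not, so titrate a good batch once from 2 nM to 20 µM, using barbed-end-capped seeds and 2 µM monomer (8% pyrene-labeled), and read initial slopes. If the midpoint is nanomolar, check future batches there for almost no protein. Stay with depolymerization if it isn't, or if your experiments depend on protecting shrinking filaments.

For depolymerization, pick the concentration from an existing titration, or run one twofold dilution series to find it. Then test the new batch, the reference and a no-capper control in duplicate. Use about 50 µl in a half-area plate, or 25 µl in a 384-well plate, checking once that the smaller volume gives clean traces. You currently use 13.5 nmol per check. Duplicate 50 µl reactions would use 1 nmol even if you still need 10 µM. If you're limited to a fluorimeter, a microcuvette gives a similar saving.

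To recover the afternoon, polymerize the barbed-end-capped pyrene filaments the evening before and keep them dark. Start all wells together with a multichannel, pipetting gently because shearing creates new ends. Compare slopes over the first five to ten minutes instead of waiting for the full decay. You can check that shortcut today by truncating your old traces and seeing whether they give the same verdicts.

Freeze the reference in single-use aliquots if it tolerates freezing, and otherwise compare percent inhibition with your running record. Set the pass range from the scatter among good batches, and include a half-dose reference once to confirm that you'd notice a twofold loss. Only a batch outside that range needs a full titration.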